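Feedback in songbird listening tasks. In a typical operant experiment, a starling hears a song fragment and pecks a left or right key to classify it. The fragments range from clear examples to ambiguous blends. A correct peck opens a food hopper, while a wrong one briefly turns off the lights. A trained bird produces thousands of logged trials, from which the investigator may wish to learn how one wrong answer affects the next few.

Most investigators begin with one regression over every trial: logit P(right) = session bias + stimulus terms + Σ(a_k·win_k + b_k·err_k), for about seven lags. Here win_k and err_k hold the earlier choice (right +1, left −1) when it was correct or wrong respectively, and zero otherwise.

However, a bird that stops listening and pecks one key contributes long strings of errors. These can turn b_k positive, implying repetition, even if attentive birds switch. The symptoms are positive error weights that hardly fade with lag, and repetition that climbs with each successive error.

Begin instead with a GLM-HMM, which gives each hidden state its own stimulus weight and bias. Fit one to four states from several starting points, and select by held-out session likelihood. Call a trial engaged when its posterior exceeds about 0.8 for a steep, accurate state. Run the regression separately on engaged and disengaged trials, preserving the original lags, and recheck both symptoms.

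Evidence for reversal comes from a single task. Test any switching against simulated birds that change state but lack history effects, analysed identically.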